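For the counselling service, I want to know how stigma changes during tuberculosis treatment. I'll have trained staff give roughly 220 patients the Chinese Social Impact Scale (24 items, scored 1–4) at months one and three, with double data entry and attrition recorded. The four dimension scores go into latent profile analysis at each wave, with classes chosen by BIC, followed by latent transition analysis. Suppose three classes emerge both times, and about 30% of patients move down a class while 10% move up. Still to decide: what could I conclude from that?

Moving down a class only means less stigma if the classes are ordered by severity and mean the same thing at both visits. Finding three each time doesn't guarantee that, so compare the profiles and hold their means equal across waves in the transition model, checking that fit holds. With the same scale two months apart, broadly similar profiles are likely, and falling raw scores would confirm the direction.

Some movement will be misclassification near class boundaries, but that should run about equally both ways and is unlikely to produce roughly 66 patients moving down against 22 moving up. Selective dropout could flatter the picture, although around 44 unobserved worsening patients would be needed to erase that gap. Your attrition records will show whether that is remotely possible.

With matching profiles and modest attrition, you could conclude that reported stigma eased more often than it worsened between months one and three, while about 60% stayed in the same class and about one in ten worsened. That supports reassessing patients at month three and directing counselling towards those who remain high or move up. It describes change during treatment, without establishing that treatment or counselling caused it.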